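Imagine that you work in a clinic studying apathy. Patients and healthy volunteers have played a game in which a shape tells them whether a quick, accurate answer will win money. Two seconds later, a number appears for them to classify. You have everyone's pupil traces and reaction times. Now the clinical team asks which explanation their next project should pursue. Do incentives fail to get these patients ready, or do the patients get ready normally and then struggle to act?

Your advice depends on how you measure getting ready. Most of you would average the pupil late in the wait and subtract its size before the shape. But people seem to leave their effort until the last moment, and the pupil is sluggish. Even healthy volunteers might show no incentive effect, and you would wrongly announce that the groups prepare alike.

So ask how fast the pupil is opening. Take each person's cleaned average for each incentive, and fit a straight line from roughly 700 milliseconds before the number to 300 after. Why after? Because the pupil needs about 400 milliseconds to reflect thinking about the number. Stop at 200 if the display could provoke a light reflex.

Subtract the unpaid slope from the paid slope, then compare that difference between groups. A smaller boost in patients favours pursuing preparation, although arousal could contribute.

That window rests on slender evidence. Settle its start from the pooled trace's final climb before you compare anyone, see whether small shifts change your answer, and report size alongside.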